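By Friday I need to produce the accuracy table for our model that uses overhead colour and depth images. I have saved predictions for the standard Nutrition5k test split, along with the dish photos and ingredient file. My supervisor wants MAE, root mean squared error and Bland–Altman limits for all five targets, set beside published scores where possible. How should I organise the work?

It's tempting to trust the labels because they're official. But under 1% of these test dishes carry wildly excessive weights, enough to inflate mass, energy and fat errors and broaden their limits by a factor of up to ten. Anything built on squared residuals suffers most. MAE moves much less, and protein MAE generally isn't inflated.

So the labels come first, and the prediction file stays shut. I'll sort each target and look for impossible values, like a serving of several kilograms. Then I'll scan individual ingredient weights and check their sum against each dish's mass, since a sensible total can conceal a ridiculous component. Where the photo shows that a weight is grossly wrong, I'll correct it and rebuild mass and every nutrient. A big miss by our model won't count as evidence, because that dish might just be hard.

I also mustn't put corrected scores against other people's uncorrected ones and call it progress. I'll make two blocks in the table, with original labels for the published comparison and corrected labels for judging accuracy, and put the number of altered records in the caption.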